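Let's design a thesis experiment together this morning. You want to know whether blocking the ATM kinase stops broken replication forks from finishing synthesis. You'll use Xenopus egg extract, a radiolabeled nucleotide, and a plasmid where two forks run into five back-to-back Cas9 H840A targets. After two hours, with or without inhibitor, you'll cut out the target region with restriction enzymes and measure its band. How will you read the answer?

The five Cas9 targets are what a specialist would circle. In this extract they collapse converging forks efficiently, but you get no detectable completion even without a drug. One target gives inefficient collapse and detectable, very variable synthesis.

So first run both plasmids without inhibitor, each against nuclease-dead Cas9. Get the collapsed fraction, f, from early uncut samples: twice the linear signal over linear plus circular monomers. Normalize your two-hour band to a fragment Cas9 can't nick and to the dead control. Repair is whatever exceeds 1 − f/2, once you've allowed for replication efficiency. Look over the whole lane for displaced products, too. If the array repairs less per collapse, move to one target, or to five enzyme-free nicks kept from resealing by Tet repressor.

Yes, at the back? "Can I count on one target giving me enough signal?"

No. It's noisy, and full repair hasn't been established with it. Protected nicks give nearly complete collapse and control-level synthesis in this extract, though they often lose repeats. Your question doesn't need Cas9, so make protected nicks your replacement.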